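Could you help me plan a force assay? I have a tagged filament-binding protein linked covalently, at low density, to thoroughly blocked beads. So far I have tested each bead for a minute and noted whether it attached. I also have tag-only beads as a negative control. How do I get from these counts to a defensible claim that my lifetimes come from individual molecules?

First find out whether attachment really requires your linkage. Adsorbed protein can probably hold a filament once before force removes it, adding false positives with possibly shortened lifetimes. Your tag-only beads lack the binding domain and cannot expose that.

1. Process a parallel batch with the complete fusion, leaving out only the coupling ligand. Nobody can give you an established frequency for this artifact, so measure it there.

2. Define activity as two or more separate loaded events. Tighten the washes or threshold until the parallel batch almost never qualifies. List once-only beads separately, retain them in the total, and discard their lifetimes.

3. Reconsider your search time T. At event rate k, you miss exp(−kT)(1 + kT) of real binders. With two events per minute, that is about 40% after one minute and under 2% after three.

4. Dilute to about 10% active, where roughly 5% of active beads should carry several molecules.

5. Record tens of events per bead, and fit only repeat binders that always let go in one step.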